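Have you noticed how often a surprising ratio is explained by its bottom half? Urine chemists divide by osmolality, a measure of overall concentration, to allow for dilution. When volunteers drink heavily, osmolality drops, and any signal that fails to dilute seems to climb though it has stayed flat.

Or take a mouse ear irradiated on one side. The deeper skin darkens there but, for reasons unknown, pales opposite, so the side-to-side comparison overstates the darkening. Each time, the experiment has disturbed its own reference.

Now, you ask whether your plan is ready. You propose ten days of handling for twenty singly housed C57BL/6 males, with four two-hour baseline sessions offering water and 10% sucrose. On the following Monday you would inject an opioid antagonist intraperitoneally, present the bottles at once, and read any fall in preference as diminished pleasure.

Your reference is everything the mouse drinks, and Monday's needle can disturb it as light disturbs the ear's far side. Even well-handled mice take extra water after an unfamiliar injection, stress being the likely reason. Preference drops with sucrose drinking intact, and you would blame the antagonist.

So please postpone Monday by about two weeks. Keep your four sessions, and follow them with saline injections before testing every day, without gaps. Watch the water bottle, because steady sucrose intake won't show readiness. I suggest waiting for three consecutive injected sessions with water and preference back in their original ranges. Make those your baseline, and keep some mice on saline when the others get the drug.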